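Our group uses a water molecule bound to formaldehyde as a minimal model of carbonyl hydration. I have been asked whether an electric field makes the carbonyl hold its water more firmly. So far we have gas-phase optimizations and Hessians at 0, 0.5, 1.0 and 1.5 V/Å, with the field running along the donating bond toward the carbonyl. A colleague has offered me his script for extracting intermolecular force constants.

His script would tell me how curved the well is, whereas the question concerns its depth. Contact length is no safer, since it can level off as binding increases.

What I'm missing is the separated molecules. I'll optimize water and formaldehyde individually at every field, with their dipoles aligned. Both are polar, so reusing field-free energies would credit their individual stabilization to the hydrogen bond. With CCSD(T) energies extrapolated to the basis set limit, my measure becomes D(F) = E_water(F) + E_formaldehyde(F) − E_complex(F). The caption must say that this includes the cost of distorting and turning the partners. I also need to confirm that the existing jobs kept one conformer and had automatic reorientation off.

The Hessians remain useful. I'll identify the donor O–H stretch from its displacements, subtract its zero-field frequency, and plot that shift against D, with free water as a control.

I expect qualitative agreement beyond roughly 0.5 V/Å. Close to that field, a red shift may appear without any gain in binding. Evidence for other acceptors is thin, so I'll sample that region more closely and believe the energy wherever they disagree.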